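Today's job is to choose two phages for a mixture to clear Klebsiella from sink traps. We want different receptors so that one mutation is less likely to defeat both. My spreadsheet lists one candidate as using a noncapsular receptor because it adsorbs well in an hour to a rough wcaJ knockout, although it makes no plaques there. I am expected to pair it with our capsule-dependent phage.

My pairing could put two phages on the same receptor. A rough wcaJ knockout can retain large polysaccharide and bind most phage, while another capsule knockout binds virtually none. Before choosing, I will compare the parent and two different capsule mutants for adsorption at 10 and 60 minutes, and size their extracted polysaccharide on an alcian blue gel. If binding increases only alongside large polymer, I cannot count this as a second receptor. Reports of this effect are inconsistent, so I need that check on our own host.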